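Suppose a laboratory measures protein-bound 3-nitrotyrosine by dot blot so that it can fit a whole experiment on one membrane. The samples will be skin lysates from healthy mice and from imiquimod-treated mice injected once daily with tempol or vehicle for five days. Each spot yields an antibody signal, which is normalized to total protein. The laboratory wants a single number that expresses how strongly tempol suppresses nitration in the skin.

Each spot reports the nitrated protein present when the skin was frozen, and that amount can fall and rise again within a day. Tempol lowers it within 30 minutes, but it regains the diseased level by 24 hours, even while pathology improves. Rapid removal and replacement of nitrated proteins would explain this, although that mechanism is untested.

Let T(t) and V(t) be the mean normalized signals in diseased mice at time t after tempol and vehicle, respectively. Fractional suppression is then S(t) = 1 − T(t)/V(t). At a next-day endpoint, T roughly equals V, so S is near zero despite an active drug. Changing the detection format cannot recover a difference that has left the tissue.

It follows that t must be short and fixed. Stagger the final injections, euthanize each mouse 30 minutes after its own, and freeze the skin at once. Check that V exceeds the healthy signal, then report S with its interval. The curve's shape is unknown, so pilot early, intermediate and pre-dose collections before treating any value as the maximum.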